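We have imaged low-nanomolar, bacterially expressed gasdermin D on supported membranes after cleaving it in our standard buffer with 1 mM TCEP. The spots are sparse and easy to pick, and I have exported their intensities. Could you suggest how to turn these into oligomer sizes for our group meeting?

A quick fit could mistake a small surviving population for normal assembly. At nanomolar gasdermin D, 1 mM TCEP, DTT or mercaptoethanol can suppress stable binding, and uninserted protein rinses off.

Repeat without reductant, removing it from both protein and caspase stocks. Compare spots per area against a matched TCEP sample before fitting brightness. Labs report mixed results, so you need that check. Before protecting cysteines, test them by hydroxylamine-dependent thiol capture, blocking free thiols first, because even bacterial protein can already be S-acylated.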